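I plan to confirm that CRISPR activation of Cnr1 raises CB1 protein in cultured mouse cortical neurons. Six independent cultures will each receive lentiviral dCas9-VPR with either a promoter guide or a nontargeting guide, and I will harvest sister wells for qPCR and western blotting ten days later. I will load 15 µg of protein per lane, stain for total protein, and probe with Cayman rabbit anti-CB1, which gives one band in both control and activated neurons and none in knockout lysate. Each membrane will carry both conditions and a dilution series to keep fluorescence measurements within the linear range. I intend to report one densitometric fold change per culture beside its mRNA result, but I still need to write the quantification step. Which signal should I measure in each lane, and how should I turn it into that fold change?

The antibody gives one band in both control and activated neurons and none in knockout lysate, so there is little ambiguity about which signal is CB1. Glycosylated forms or aggregates would complicate things if activation pushed receptor into a smear or a second band, but I see neither. Integrating the whole antibody lane would mostly add background.

Could the denominator move with the treatment? CB1 should be a tiny part of the 15 µg loaded. Even if it made up a thousandth of the protein and rose tenfold, the total would shift by only about 1%. The total protein stain is therefore a sound loading measure. Both conditions receive dCas9-VPR and a guide, so the general burden of transduction should be shared as well.

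Background matters more, especially for the fainter control band. If the true signals were 100 and 300, leaving 50 units of background in each would turn a threefold rise into about 2.3-fold. Local subtraction handles that. Saturation would also compress the ratio, but the dilution series already lets me keep both bands and the stain within the linear range. Having both conditions on each membrane means that differences in antibody incubation and scanning between blots should largely cancel.

The culture is my independent unit, so there will be six ratios however many lanes I run. Ratios are best summarized on a log scale, where a doubling and a halving balance. I need not expect the protein change to equal the mRNA change, since translation and receptor turnover lie between them.

I am confident that ordinary densitometry is right here. I will measure the integrated fluorescence of the single CB1 band in a box of the same size in every lane, subtract local background, and divide by the background-corrected total protein signal for that lane. For each culture, I will divide the promoter guide value by its nontargeting value from the same membrane and report that fold change beside the mRNA result. Across the six cultures, I will give the geometric mean with a 95% confidence interval calculated from the log ratios.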